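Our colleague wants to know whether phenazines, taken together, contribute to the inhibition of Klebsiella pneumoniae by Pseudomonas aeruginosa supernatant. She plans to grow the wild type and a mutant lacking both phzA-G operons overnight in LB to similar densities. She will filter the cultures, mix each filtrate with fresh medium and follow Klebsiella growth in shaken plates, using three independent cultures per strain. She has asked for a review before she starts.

The comparison answers her question. Phenazine mutants do need extra care when one is meant to supply the intermediate 5MPCA. There is a P. aeruginosa strain whose phzS mutants leave almost none in overnight LB supernatant, so an inactive filtrate can be mistaken for an inactive compound. For that job, the default source is E. coli expressing phzA-G, phzM and a late-frameshifted phzS. Because findings vary from lab to lab, anyone using either source should first look for 5MPCA by LC-MS.

Her mutant, however, lacks both phzA-G operons, which shuts off the pathway at its start. It serves as a phenazine-free comparison, and nothing in her reasoning requires an intermediate to build up. If the wild-type filtrate inhibits more strongly, phenazines contribute, directly or indirectly. If the two inhibit equally, she has no evidence of a contribution under these conditions. Neither conclusion singles out 5MPCA, so an E. coli producer and an assay for that compound would add nothing she needs. She should run the experiment as written.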